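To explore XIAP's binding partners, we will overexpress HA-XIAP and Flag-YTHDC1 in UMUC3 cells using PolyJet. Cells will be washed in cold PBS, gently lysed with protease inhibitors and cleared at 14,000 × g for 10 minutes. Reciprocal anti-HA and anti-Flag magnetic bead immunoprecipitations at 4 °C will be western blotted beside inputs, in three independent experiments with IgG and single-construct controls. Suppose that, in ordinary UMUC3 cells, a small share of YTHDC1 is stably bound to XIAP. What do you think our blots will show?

A stable complex should survive cold, gentle lysis and bead washing, and overexpressing both partners should generally increase its amount. A small bound share is not in itself an obstacle, since immunoprecipitation concentrates material from much more lysate than is loaded as input.

The first concern is extraction. YTHDC1 is nuclear and associates with RNA and chromatin, whereas XIAP is mostly cytoplasmic, so some complex could be discarded in the pellet. To erase the signal, nearly all of it would have to remain insoluble. Ordinary immunoprecipitation buffers containing nonionic detergent and physiological salt usually release a useful share of such proteins, particularly when they are overexpressed. This is more likely to weaken the band than abolish it, and the Flag input will show whether extraction was adequate.

The second concern is that XIAP is a ubiquitin ligase and might promote degradation of its partner. That could lower Flag-YTHDC1 in doubly transfected cells, but the premise is that a stable bound pool exists, and strong expression continually replenishes the protein. Near-complete loss is unlikely.

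A third, practical point is that HA-XIAP runs near 55 kDa, close to antibody heavy chain. Covalently coupled beads reduce this interference, the controls will reveal it, and a light-chain-specific or directly conjugated detection antibody avoids it.

The blots should most likely show co-immunoprecipitation in both directions. Anti-HA beads should recover abundant HA-XIAP and a weaker Flag-YTHDC1 band at roughly 100 kDa, while anti-Flag beads should recover abundant YTHDC1 and a weaker XIAP band. The partner bands should be absent or much fainter in the IgG and single-construct controls, and the two directions may differ in strength. This would support association of the tagged proteins, although it would not by itself establish direct binding or measure the endogenous bound share.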